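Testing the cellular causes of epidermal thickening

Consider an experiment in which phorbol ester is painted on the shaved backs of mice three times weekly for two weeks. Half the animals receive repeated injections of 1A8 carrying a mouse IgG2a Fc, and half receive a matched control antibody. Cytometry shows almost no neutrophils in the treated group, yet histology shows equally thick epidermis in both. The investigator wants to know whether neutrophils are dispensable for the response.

Validation must detect cellular gains as well as losses. Murinized 1A8 can produce monocytosis despite complete neutrophil removal, and the additional cells might replace the missing inflammatory stimulus, although such compensation is unproven.

Count neutrophils and monocytes per microliter of blood and per fixed area of skin, gating without the masked Ly6G marker, and compare them with inflamed controls. Where monocytes have risen, repeat using the weaker rat 1A8 and its matched isotype. Undiminished thickening argues against a neutrophil role once that regimen is shown to reduce skin neutrophils substantially while leaving monocytes unchanged.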